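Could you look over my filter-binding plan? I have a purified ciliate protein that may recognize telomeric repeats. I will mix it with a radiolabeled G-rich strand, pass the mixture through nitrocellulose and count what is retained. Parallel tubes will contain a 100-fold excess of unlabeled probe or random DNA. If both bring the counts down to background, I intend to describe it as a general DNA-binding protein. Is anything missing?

You need affinities before you use that description. Enough weak competitor can displace a tighter-binding probe, and you are testing only one strand. In vitro, the herpesvirus protein U94 loses its gel shift to 100-fold random DNA, yet on a sensor surface it shows no detectable binding to a scrambled strand and favors the C-rich repeat strand roughly 100-fold over the G-rich one. That is a reason to check your protein too.

Label the G-rich strand, the C-rich strand, the duplex and scrambled versions matched for length and composition. Keep each DNA well below its dissociation constant (Kd), and titrate protein in twofold steps in one buffer containing 0.1 M NaCl. Subtract protein-free background and test any fusion tag alone.

Fit the equilibrium counts to R = Rmax × P/(Kd + P), where P is protein concentration, widening the range to bracket each Kd. Report apparent Kd ratios, with a lower bound on Kd wherever binding is undetectable.

Until you have those comparisons, say that the protein binds DNA and leave its sequence preference open.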